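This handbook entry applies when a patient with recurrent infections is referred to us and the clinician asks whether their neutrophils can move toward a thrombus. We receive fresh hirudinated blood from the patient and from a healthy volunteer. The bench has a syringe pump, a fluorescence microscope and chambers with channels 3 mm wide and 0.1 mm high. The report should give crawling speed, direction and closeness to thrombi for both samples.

1. Keep whole blood flowing until the last frame. Buffer gives cleaner pictures, but washing or stopping flow slows healthy neutrophils and erases their upstream bias, mimicking a defect. They probably follow attractants that thrombi release while growing.
2. Prepare channels with 0.2 mg/mL fibrillar collagen, which supports large thrombi.
3. Add 1 µM DiOC6 and 2 µg/mL Hoechst to blood under three hours old, so that imaging needs no rinse.
4. Load 0.9 mL plus dead volume and pump at 30 µL/min. This gives 100 s⁻¹ for thirty minutes. Higher shear favors downstream rolling.
5. Allow ten minutes for thrombi to form, then film for twenty. Outline thrombi repeatedly, because their edges advance.
6. Exclude rolling cells by inspecting tracks and speeds. Measure speed, step angle to the flow, and distance from cell center to nearest thrombus edge, since speed alone cannot establish chemotaxis.
7. Compare each person's distances with equally many random tracks of matching length and speed, started randomly in the same field, to account for chance proximity.
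8. If the volunteer's cells lack direction, check flow, shear and thrombus growth before judging the patient.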